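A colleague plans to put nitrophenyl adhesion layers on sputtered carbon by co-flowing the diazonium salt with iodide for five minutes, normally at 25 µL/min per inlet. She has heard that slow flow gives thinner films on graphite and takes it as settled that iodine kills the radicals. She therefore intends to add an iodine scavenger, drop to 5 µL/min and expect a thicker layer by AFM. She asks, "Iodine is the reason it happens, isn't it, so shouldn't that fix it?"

She has the effect right. On graphite, a run of several minutes gives a monolayer at slow or very fast flow and roughly twice the thickness mid-channel at intermediate flow. Given an hour, slow flow almost catches up.

The reason is less secure than she assumes. Loss of aryl radicals to accumulated iodine is the leading interpretation, but the slow-grown film might instead be lying flatter and packing more densely. A height measurement alone cannot distinguish the two. If packing is responsible, removing iodine might gain her nothing, and a scavenger could also react with the diazonium salt. Nor can she count on sputtered carbon favouring the same flow as graphite.

She should leave the chemistry unchanged and run 5, 25 and 100 µL/min per inlet for five minutes, in duplicate. She should then measure scratch depth and hole coverage by AFM at matching positions. If one flow is ahead by more than the duplicates differ, she should use it and try longer runs for extra thickness. If none is, she should pick on coverage and reagent cost.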